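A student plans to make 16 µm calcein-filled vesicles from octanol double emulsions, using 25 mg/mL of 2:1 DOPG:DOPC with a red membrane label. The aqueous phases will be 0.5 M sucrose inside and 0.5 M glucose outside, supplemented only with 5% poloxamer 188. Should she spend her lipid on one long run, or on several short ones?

Her surfactant dose comes from recipes with a different solvent mixture, and such doses don't always transfer. A film that is shedding oil can tear when surfactant is plentiful, possibly because differences in tension drag on it.

Here the film is the new bilayer, and the missing ingredient is glycerol. Without it, results at 5% range between labs from intact vesicles to almost none, for unknown reasons. One long run could turn all her lipid into debris.

Short runs are better, with the first used to check for rupture. Red rings holding calcein mean that she can continue. Free oil, a bright background and few vesicles mean that she should try 0.1% w/v poloxamer outside and 0.02% inside. If oil caps then persist, she can slow the flow to about 1 mm/s or spin at 2,000 × g for one minute, though these settings rest on one setup.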